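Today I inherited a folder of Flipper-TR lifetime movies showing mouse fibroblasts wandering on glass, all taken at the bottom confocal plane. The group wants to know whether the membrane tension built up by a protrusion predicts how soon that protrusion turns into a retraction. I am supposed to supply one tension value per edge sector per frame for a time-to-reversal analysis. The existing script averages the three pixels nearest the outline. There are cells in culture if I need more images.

My first concern is what those three pixels contain. Adhered membrane on glass reads about 0.25 ns shorter than free membrane, and at the outline the slice catches free membrane bending upward. I should therefore expect a high-lifetime rim of 1–2 µm at every edge, even with actin stopped. If an edge lifts before withdrawing, the script might report that as rising tension and hand us a convincing but false predictor.

I need the signal behind the rim, where protrusion produces a roughly linear decay over about 10 µm. Here is my plan.

First, I will image fresh cells at the base and about 3 µm higher, segmenting the upper membrane to get our own top-bottom difference.

Second, I will label sectors as advancing above +0.2 µm/min, retracting below −0.2 µm/min and quiet in between, noting any ruffling because it can sustain a gradient.

Third, I will bin lifetime by distance d from the outline to at least 10 µm where there is room. A reference at 5 µm would still be on the slope.

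Fourth, and most important, I will profile cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, taking the rim width from where their curve levels out.

Fifth, I will compute Δτ(d) = τ_untreated(d) − τ_arrested(d) for matched shapes. That has been demonstrated on micropatterns, and my wandering cells may match poorly. If so, I will fit their own profiles without the outer 2 µm.

Sixth, I will pass on the slope and absolute lifetime beyond the rim as the predictors.

Before trusting them, I want to see retracting sectors settle onto a low plateau, arrest remove the slope but leave the rim and top-bottom difference, and 85 µM CK-666 lower lifetime and weaken the gradient. Slow fibroblasts may give shallow slopes. I will keep lifetime units, since lipids also affect the probe and I have no calibration for these cells.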